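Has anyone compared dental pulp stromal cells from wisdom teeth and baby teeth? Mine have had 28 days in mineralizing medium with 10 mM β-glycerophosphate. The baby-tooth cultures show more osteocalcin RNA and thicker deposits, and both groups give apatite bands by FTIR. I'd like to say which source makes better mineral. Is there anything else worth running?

Rerun with 3 mM sodium phosphate, pH 7.4, replacing β-glycerophosphate. Phosphate release from the latter depends on donor, culture age and feeding, and phosphate itself alters osteocalcin, so your groups may have received different doses. Then dissolve Tris-washed layers in 1 M HCl and measure calcium (o-cresolphthalein complexone) and phosphate (malachite green). Molar calcium divided by phosphate should approach 1.63 for bone-like mineral; much less suggests precipitation that FTIR can miss. The recipe comes from marrow cells and labs report mixed outcomes, so retitrate for pulp and monitor phosphate in spent medium.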